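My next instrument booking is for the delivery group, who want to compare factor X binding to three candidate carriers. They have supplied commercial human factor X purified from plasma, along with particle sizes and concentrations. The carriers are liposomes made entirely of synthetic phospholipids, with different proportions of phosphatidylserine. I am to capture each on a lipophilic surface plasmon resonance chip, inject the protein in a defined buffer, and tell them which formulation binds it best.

Plasma factor X over a panel of particles sounds familiar. When the particles are adenoviruses, residual Xa activity can distort results for some types, possibly by cutting capsid proteins, although that mechanism hasn't been shown. For such a panel I would block the enzyme with GGACK and dialyze first.

These carriers consist solely of phospholipid. There is no capsid, or any other protein, in them for Xa to attack. A trace of Xa might bind the membrane alongside factor X, but it would add very little mass, and blocking its active site wouldn't prevent that binding anyway. The standard liposome assay will do.

I'll capture similar amounts of each formulation and use a phosphatidylcholine-only surface as the reference. The buffer needs a fixed calcium concentration for Gla-dependent binding, and I'll leave out detergent to keep the vesicles intact. Then I'll titrate the untreated protein, subtract reference and buffer responses, and plot the plateaus against concentration. The group will get apparent affinities and binding capacities normalized to captured lipid.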